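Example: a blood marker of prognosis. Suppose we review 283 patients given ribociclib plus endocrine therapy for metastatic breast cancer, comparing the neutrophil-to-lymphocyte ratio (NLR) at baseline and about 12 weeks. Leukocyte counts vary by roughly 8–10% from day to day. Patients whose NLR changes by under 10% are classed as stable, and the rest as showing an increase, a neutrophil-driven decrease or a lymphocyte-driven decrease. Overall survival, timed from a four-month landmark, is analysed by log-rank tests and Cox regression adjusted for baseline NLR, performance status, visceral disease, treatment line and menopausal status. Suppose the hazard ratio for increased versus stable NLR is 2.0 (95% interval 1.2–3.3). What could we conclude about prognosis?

We could conclude that, among patients alive at four months, an early rise in NLR marks a worse prognosis. These patients died at about twice the rate of those with a stable ratio, after allowing for baseline NLR and the listed clinical factors. The interval is compatible with anything from a 20% higher hazard to a roughly threefold one.

The 10% boundary might give us pause, since it is close to the daily variation in leukocyte counts, and a change in a ratio combines the noise of four measurements. Some truly stable patients will therefore be classed as increased, and vice versa. To create a false association, however, those errors would have to be related to later survival, and ordinary daily fluctuation has no reason to be. Mixing the groups tends to make their outcomes more alike. An individual near the boundary is classified unreliably, but that does not explain a doubling of hazard between groups.

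The timing also supports the comparison. NLR change is known before the survival clock starts, so no class gets credit for having lived long enough to be measured. The direction makes biological sense too: ribociclib usually lowers neutrophils, so a ratio that rises despite treatment may reflect tumour-related inflammation or lymphocyte loss.

Rising NLR is thus an adverse prognostic marker in this cohort, adding information beyond the baseline value and the clinical factors in the model.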